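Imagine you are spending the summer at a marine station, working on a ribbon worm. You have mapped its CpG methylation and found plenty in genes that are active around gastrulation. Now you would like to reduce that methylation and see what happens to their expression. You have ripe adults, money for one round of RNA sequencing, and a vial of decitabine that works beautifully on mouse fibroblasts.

That vial may stop your embryos from dividing at all. Cytidine analogs travel badly between species. Zebularine, for instance, trims methylation by a few percent in Owenia, yet poisons Nematostella, where the non-nucleoside GSK-3484862 removes most methylation and leaves embryos looking normal. You cannot predict your worm's response. So try several drugs alongside solvent controls, including zebularine at 10–100 µM and GSK-3484862 at 5 µM. Measure methylation itself in three or more crosses. Pick the lowest reliably demethylating dose that preserves gastrulation and body plan, then plan enough crosses to detect that loss, however small.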